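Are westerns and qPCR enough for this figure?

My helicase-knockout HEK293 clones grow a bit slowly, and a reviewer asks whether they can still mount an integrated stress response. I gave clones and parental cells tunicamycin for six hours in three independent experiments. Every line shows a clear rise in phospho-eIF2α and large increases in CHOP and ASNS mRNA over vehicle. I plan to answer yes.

The standard approach is to blot phospho-eIF2α and measure target transcripts, and its weakness is that it can miss mild, persistent activation in adapted cells. That would matter if you were using flat markers in untreated clones to claim that the pathway was off. You would then want a normalized ATF4 translation reporter, backed by ISRIB and re-expression of the helicase.

But you applied an acute stress for six hours and obtained large positive signals. These assays handle that well, so go ahead with your answer.

Show vehicle and tunicamycin lanes side by side for every line, and quantify phosphorylated relative to total eIF2α within the linear range. For qPCR, make sure your reference genes hold steady under treatment, then plot each experiment's fold induction, keeping the clones separate. Do the statistics on ΔCt values.

Tell the reviewer that the knockouts retain a robust response to acute tunicamycin treatment. Avoid calling it identical to the parental response unless your confidence intervals support that. The data you already have settle what was asked.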